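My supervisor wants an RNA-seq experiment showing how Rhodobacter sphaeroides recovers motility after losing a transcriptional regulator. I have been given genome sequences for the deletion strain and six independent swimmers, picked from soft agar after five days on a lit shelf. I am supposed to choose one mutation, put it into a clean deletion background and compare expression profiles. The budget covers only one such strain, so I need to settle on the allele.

First I must put wild type through that same selection and sequence isolates from its edges. I'll use independent colonies, the same agar, temperature, lit shelf and five days, and identical purification. I'll sequence their unselected parent too.

It is tempting just to take the commonest hit. But the edge rewards faster spreading in any background, so even a gene altered in all six swimmers could leave me profiling adaptation to agar.

Once each parent's variants are subtracted, with large deletions included, I'll set aside genes mutated in both backgrounds. I'll map the rest onto operons and pathways, then take my allele from a pathway that several swimmers altered in a direction that should offset the missing regulator. Any doubtful recurrent gene can be checked cheaply by PCR and sequencing in more wild-type edge isolates.

Support for this reasoning is modest, and a shared mutation could still contribute. Before paying for libraries, I'll check that my rebuilt strain regains flagellin and spreads early, before fresh suppressors can appear.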